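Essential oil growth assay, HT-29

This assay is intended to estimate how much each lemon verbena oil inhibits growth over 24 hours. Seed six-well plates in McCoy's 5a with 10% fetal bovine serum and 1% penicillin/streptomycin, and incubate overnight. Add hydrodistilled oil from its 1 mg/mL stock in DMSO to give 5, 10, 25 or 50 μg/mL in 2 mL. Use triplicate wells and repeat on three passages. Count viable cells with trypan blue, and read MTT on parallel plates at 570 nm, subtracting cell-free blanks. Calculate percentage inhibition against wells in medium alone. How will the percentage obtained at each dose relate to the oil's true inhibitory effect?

The stock is only 1 mg/mL, so the four doses require 10, 20, 50 and 100 μL per 2 mL well. That gives 0.5%, 1%, 2.5% and 5% DMSO, while the reference wells receive none.

HT-29 cells usually tolerate 0.5% DMSO for 24 hours with little effect, and 1% may slow growth slightly. At 2.5%, appreciable inhibition is likely, and 5% can strongly suppress growth and reduce viability by itself. Because the solvent rises in step with the oil, even an inactive oil could produce a convincing dose-response curve. Cell-free blanks correct only background absorbance. Trypan blue counts and MTT will both register the solvent's effect, and repeating on three passages will reproduce the same bias.

The percentages will therefore describe oil and DMSO together. The value at 5 μg/mL should be near the oil's true effect, the value at 10 μg/mL may be modestly inflated, and those at 25 and 50 μg/mL are likely to overstate it substantially. Any fitted IC50 would probably make the oil look too potent.

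Before running the assay, prepare a 50 mg/mL stock and dilute it in DMSO so that every well receives 2 μL, giving 0.1% solvent at every dose. Calculate inhibition against wells containing 0.1% DMSO.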